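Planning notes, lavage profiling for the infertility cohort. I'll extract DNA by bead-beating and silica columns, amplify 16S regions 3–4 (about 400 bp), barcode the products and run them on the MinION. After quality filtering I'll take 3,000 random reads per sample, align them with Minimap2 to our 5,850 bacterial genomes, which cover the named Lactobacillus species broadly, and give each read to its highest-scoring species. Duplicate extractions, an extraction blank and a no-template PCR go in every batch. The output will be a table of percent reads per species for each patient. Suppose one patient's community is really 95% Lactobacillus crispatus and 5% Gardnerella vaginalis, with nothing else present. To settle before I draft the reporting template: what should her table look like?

The table will match the community only if each read scores better against its true species than against every alternative. Lactobacillus and Gardnerella are easily separated, but L. crispatus has very close relatives, including L. helveticus, L. acidophilus, L. gallinarum and L. amylovorus. Across regions 3–4, their sequences differ from it at roughly zero to a handful of positions.

At roughly 1–5% error, depending on chemistry and basecalling, a 400 bp nanopore read carries 4–20 errors. Most miss the diagnostic positions, but some erase them, and references identical over the aligned stretch tie even for perfect reads. The highest-score rule forces a species name regardless, and a broad database supplies many near-equal competitors. Misassigning just a few percent would create a false species as abundant as the real Gardnerella, and ties could move far more. Duplicates would reproduce the pattern, while blanks would stay clean.

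Differences in lysis, primer matching and 16S copy number could also shift the Gardnerella share, plausibly twofold, but would not add species.

Her table will therefore probably show roughly 95% Lactobacillus, split between L. crispatus and several relatives that are absent from the sample, plus a few percent Gardnerella, possibly also split among species. L. crispatus may be the largest entry, but should fall short of 95% by an amount that depends on the references and tie handling. The template should report an "L. crispatus group" and Gardnerella at genus level, with groupings checked by sequencing a pure L. crispatus culture. Species claims need full-length 16S with error-aware abundance estimation, or specific qPCR.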